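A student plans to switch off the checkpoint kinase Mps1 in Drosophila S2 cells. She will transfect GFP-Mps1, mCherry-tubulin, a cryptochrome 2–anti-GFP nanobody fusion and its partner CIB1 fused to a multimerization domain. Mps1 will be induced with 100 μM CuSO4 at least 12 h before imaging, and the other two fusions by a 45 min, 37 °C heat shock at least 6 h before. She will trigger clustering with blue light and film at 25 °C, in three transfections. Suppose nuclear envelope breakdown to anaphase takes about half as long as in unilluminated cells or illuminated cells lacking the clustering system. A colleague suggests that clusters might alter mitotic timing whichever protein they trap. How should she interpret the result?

Your colleague's idea deserves a look, because the controls never form clusters. However, aggregates that obstruct the spindle or stress a cell would usually delay anaphase by keeping the checkpoint active. To halve mitosis, they would have to disable the checkpoint or its timing machinery by accident, whereas that is exactly what losing Mps1 should do. The nanobody does not bind mCherry, so it should not trap the tubulin either.

Copper, heat shock and blue light can all affect mitosis too. The unilluminated cells share the copper and heat shock, six hours allows substantial recovery, and the illuminated controls cover the light. Since both controls agree, these treatments are poor explanations for a twofold acceleration. The dark cells do need to be filmed through mCherry alone, as GFP excitation activates cryptochrome 2.

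The remaining issue is that the cells retain untagged Mps1, which the nanobody cannot capture directly, while extra Mps1 can prolong mitosis. Some of the shortening could therefore reflect removal of the excess, although Mps1 self-association may draw the native protein into clusters too. This affects how complete the inhibition is, but either way the effect runs through Mps1.

She should read the result as light-induced sequestration reducing Mps1 function and bringing anaphase forward. Clustering GFP alone would be a reasonable confirmation, and I would expect normal timing. Before claiming that Mps1 is fully switched off, she should show that the cells divide faster than those without GFP-Mps1 and fail to arrest in colchicine.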